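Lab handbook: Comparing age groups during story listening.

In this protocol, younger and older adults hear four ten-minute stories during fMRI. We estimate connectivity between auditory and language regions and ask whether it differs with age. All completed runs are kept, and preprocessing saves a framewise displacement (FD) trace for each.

Traces with equal mean FD can differ in spikiness, spectrum and persistence, which can also relate to connectivity.

1. Measure each trace's mean, spread, skewness, log maximum, wavelet frequency balance and Hurst index, to capture those differences.
2. Average across runs to reduce noise, standardize, and extract principal components, because the features overlap.
3. Compare ages on about five components and covary them, since even small ones can separate groups.
4. Add components until the features stop predicting residual connectivity under permutation-tested partial least squares, because five may not suffice here.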